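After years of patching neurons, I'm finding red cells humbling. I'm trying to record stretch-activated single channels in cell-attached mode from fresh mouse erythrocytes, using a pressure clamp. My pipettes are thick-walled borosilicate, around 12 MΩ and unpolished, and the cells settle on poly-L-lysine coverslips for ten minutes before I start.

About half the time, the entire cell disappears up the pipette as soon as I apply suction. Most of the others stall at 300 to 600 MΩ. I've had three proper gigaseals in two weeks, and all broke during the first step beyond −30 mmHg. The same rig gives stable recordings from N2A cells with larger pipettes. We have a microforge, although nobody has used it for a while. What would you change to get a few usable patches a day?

I'd start with smaller, fire-polished tips and far less suction. Red cells deform so easily that neuronal sealing pressures can swallow them, and rough glass probably contributes to your fragile seals.

1. Pull for about 15 to 20 MΩ after polishing, going toward 25 if cells still disappear. Keep the taper short, polish lightly, and use pipettes within a few hours. Calibrate the microforge on spares by comparing polished and unpolished twins.
2. Seal with the pressure clamp. Check its zero first, since a small negative offset matters here. Approach with just a few mmHg of positive pressure, touch the rim, release and wait 10 to 20 seconds. Then apply −2 to −5 mmHg, rarely beyond −10, returning to zero as resistance climbs. Holding the pipette at −20 to −40 mV can help. Abandon stalled seals after two or three minutes.
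3. Wash the cells three times, removing the buffy coat, and use filtered, protein-free solutions with 1 to 2 mM each of calcium and magnesium for sealing. If calcium entry then shrinks cells or brings in Gardos openings, replace the pipette calcium with magnesium.
4. Reduce the poly-L-lysine to about 0.001 to 0.01% and rinse well, because strong adhesion tenses the membrane. Choose attached, smooth discocytes and change coverslips every 30 minutes.
5. Let each gigaseal settle for a minute or two, then give 200 to 500 ms steps in 5 mmHg increments, at least 10 seconds apart. Collect your data below 30 mmHg of suction before pushing further, although smaller tips may need more pressure to open channels.

Spend the first session just sealing. Continued swallowing means the tip or suction is too large, while stalling suggests dirty glass or membrane, or drift.

Expect blank patches even with good seals, as PIEZO1 is sparse. If patches break before opening, 5 to 10 µM Yoda1 in the pipette lowers the threshold, though it also changes gating.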